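A total overstates one component whenever others contribute and the blank omits them. In stool fermentations, digested food can carry acids into the culture. A water control lacks these, so subtracting it leaves them counted as bacterial production, however closely the replicates agree.

Calipers on small mouse cheek tumors have the same weakness. They enclose normal muscle along with the growth, and so inflate its volume. Neither repeating the reading nor blinding the measurer removes that muscle.

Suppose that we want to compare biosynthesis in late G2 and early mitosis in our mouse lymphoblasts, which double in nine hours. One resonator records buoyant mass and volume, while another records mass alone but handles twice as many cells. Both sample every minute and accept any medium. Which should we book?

Mass gain is also a mixed total. Solutes probably acquired during mitotic swelling would, like the acid and muscle, inflate our estimate, and extra cells would not help. Swelling can explain the faster gain even when translation rises. Because it develops during the measurement, subtracting a starting value cannot remove it. Book the instrument that records volume, and proceed as follows.

1. Add vehicle or EIPA, initially 10 µM, one to four hours before mitosis, and maintain it.
2. Confirm suppressed swelling and normal G2 growth.
3. Divide each cell's mass-normalised slope for mitosis's first 15 minutes by that for G2's last 30.
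4. Measure translation with and without EIPA. If it is unchanged, use the inhibited ratio to estimate biosynthesis.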